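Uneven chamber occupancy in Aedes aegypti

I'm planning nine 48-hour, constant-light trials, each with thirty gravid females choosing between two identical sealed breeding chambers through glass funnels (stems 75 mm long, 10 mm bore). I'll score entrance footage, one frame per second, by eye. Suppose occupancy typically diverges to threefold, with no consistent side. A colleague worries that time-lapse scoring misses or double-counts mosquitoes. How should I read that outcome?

Your colleague's concern depends on how fast a mosquito can cross the entrance. A stem 75 mm long and 10 mm wide largely forces walking or halting flight, so passage should usually span several frames, with direction visible. Occasional overlaps or reversals could cost a count or two. Turning a true 15:15 split into threefold would take about ten missed entries on one side, or seven or eight wrong assignments, and the bias would have to switch sides between trials. That is implausible, and counting the chambers at the end will check it.

Chance matters more if few females enter. With twelve, a split of 9:3 or wider occurs about 15% of the time. With all thirty, 22:8 or wider occurs under 2% of the time, so it would not be typical across nine trials.

Provided most females enter, read the divergence as real aggregation. The lack of a consistent side argues against a fixed positional bias and fits early arrivals making a chamber more likely to attract later ones. Compare each trial with random choices using its actual number of entrants. Identifying the cue, whether from the females, their eggs or the water, would take a separate experiment.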